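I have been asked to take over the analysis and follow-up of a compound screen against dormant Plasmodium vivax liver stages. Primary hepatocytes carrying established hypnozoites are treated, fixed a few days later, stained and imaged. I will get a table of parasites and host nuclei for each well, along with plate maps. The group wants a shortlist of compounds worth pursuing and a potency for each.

First, what does the count mean? A damaged parasite still gets counted, so I am really measuring removal. Removal appears to depend on healthy hepatocytes. As the dose rises, counts can fall and then come back once the host suffers. If I simply rank by inhibition, I may throw away a selective compound because I gave too much of it.

So I need to do the following.

1. I will check that vehicle wells hold about 40–50 hypnozoites and use 200 nM nigericin as the positive control, since monensin varies between hepatocyte lots. Inhibition is 100 × (vehicle − test)/(vehicle − positive control).
2. I will screen at 10 µM, adding a lower dose if material allows, and advance nontoxic compounds above about 75% inhibition.
3. I will treat every well missing roughly 20% or more of its nuclei as unresolved, even with a full parasite count. This is the step I must protect. If space is short, those compounds get tenfold and hundredfold dilutions first. Most will probably be nonselective.
4. I will confirm with about twelve threefold dilutions from 50 µM in duplicate. I need fresh nuclei counts, because single wells often miss toxicity and HepG2 data predict it poorly.
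5. I will report CC20, the concentration causing 20% nuclei loss, or a bound. Points that are both toxic and rebounding stay on my plot but out of the sigmoid fit, where they would distort the plateau and EC50.
6. I will accept only reproducible inhibition without nuclei loss. A threefold gap between toxicity and parasite EC50s is not enough by itself.

The rebound is known from one platform and its mechanism is unproven, so I should locate it in our own curves. If it appears with healthy hosts, I will check precipitation, dispensing and segmentation. Suspected slow clearers, like primaquine, need a readout at days 12–20.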